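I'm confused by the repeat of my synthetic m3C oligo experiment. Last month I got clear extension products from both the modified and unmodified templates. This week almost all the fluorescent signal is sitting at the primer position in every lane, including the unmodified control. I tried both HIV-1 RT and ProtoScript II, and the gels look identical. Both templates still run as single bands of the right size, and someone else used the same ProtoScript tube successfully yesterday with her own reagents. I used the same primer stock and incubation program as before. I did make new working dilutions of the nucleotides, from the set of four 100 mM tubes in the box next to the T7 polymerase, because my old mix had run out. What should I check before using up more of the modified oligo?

Read the labels on those four tubes, because you probably diluted NTPs instead of dNTPs. A 100 mM set stored beside T7 polymerase is likely meant for transcription, and neither RT extends efficiently with ribonucleotides, which would explain the failure in every lane.

1. Look for ATP, CTP, GTP and UTP. UTP is the giveaway, as you need dATP, dCTP, dGTP and dTTP.

2. If they are dNTPs, check that all four went in and that the dilution was right. Mixing 10 µL of each with 60 µL of water gives 10 mM each.

3. Using only the unmodified template and ProtoScript II, compare your new mix with your colleague's working dNTPs at 0.5 mM each, alongside a no-enzyme lane. Extension with hers alone confirms that your mix is the problem.

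4. If both fail, try her buffer, DTT and water, and anneal a fresh primer dilution. Include her primer and template as a positive control to separate a reaction problem from an annealing problem.

Once the control extends, return to the m3C oligo at exactly last month's dNTP concentration, since that affects how readily the enzymes bypass the modification.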